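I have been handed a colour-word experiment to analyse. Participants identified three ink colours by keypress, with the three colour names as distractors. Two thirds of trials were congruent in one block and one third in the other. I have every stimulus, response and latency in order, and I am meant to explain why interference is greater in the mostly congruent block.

Most people would first add previous-trial congruency, discard immediate repeats and call whatever survives control. But if RED last appeared four trials ago, it can still bring back the key pressed then, and neither precaution touches that.

So before filtering, I will trace each word to its last appearance within person and block. I will code +0.5 when that response equals the one now required, and −0.5 otherwise. Then I can drop first appearances and trials with errors on the current, previous or traced trial, and fit the multilevel congruency-by-block model with and without this code on the same rows.

Could it matter enough? Congruent trials have a match probability advantage of one half in my mostly congruent block and zero in the other. I should therefore expect the interaction to lose about half the matching benefit, which might be all of it. In that case, retrieval suffices. A remainder could be either control or contingency learning. Labs disagree on this, so I must check the actual shrinkage and confidence interval.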